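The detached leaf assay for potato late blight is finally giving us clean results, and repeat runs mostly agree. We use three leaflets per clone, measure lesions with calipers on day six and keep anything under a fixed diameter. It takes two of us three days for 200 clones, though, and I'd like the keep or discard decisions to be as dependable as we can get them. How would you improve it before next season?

I would first replace the fixed diameter with a cutoff relative to checks in the same run. Lesion growth shifts with inoculum, leaf age and temperature, so a fixed limit can pass a clone one week and fail it the next.

1. Put susceptible, intermediate and resistant checks in every batch, with the susceptible one in every tray. Set the cutoff against a check with the least resistance you would accept, and repeat batches where the susceptible fails to sporulate well.
2. Take the three leaflets from different plants where possible and put them in different trays, so one bad plant or dry tray cannot decide a clone's fate. Use fully expanded leaves from the same position.
3. Photograph the trays on day six with a scale and labels, then measure in ImageJ. This saves caliper work and stops lesions growing while they wait to be scored. Compare both methods on about 30 clones first, since water-soaked margins can be hard to see.
4. Screen in two stages. Discard the clearly susceptible clones by eye, then retest the keepers and borderline clones with about six leaflets on another date. Your existing repeat runs will show how wide the borderline band should be.
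5. Record infection and sporulation separately from size. A leaflet with no lesion may be an escape, and averaging it in as zero flatters the clone.

Keep your current inoculation conditions, since they work, but pass the isolate through leaves or tuber slices before the season to maintain its aggressiveness. Challenge the finalists with a second, recent local isolate, as a clean leaf often reflects a single race-specific gene.

If imaging proves fiddly, a simple 1 to 5 visual scale is enough for the first stage, with calipers saved for the retest. Either way, confirm the keepers in the field, and include a few discards once to see whether the assay is costing you useful partial resistance.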